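**Handout: leftover activity**

A hasty reader expects no p53 damage response from mouse fibroblasts carrying large T, a protein that inhibits p53. Yet severe, lasting DNA damage still induces p53's target genes, probably because enough of the regulator escapes restraint.

Likewise, engineered T7 promoters in E. coli keep expressing under saturating repressor. The stronger the promoter, the greater the leak, so models with one shared background overstate repression. In both cases, something counted as zero has only been reduced.

**Exercise**

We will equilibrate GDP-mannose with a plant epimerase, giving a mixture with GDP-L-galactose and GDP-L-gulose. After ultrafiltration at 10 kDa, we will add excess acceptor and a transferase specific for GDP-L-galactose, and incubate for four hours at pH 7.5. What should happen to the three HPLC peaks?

**Solution**

The plan assumes that one step abolishes an activity, but any remnant has hours to accumulate an effect. The filter corresponds to large T or the repressor, and the epimerase to what they restrain. GDP-L-galactose should fall, and the others may follow as they are converted into it, making one substrate resemble three.

Ultrafiltration can apparently leave enough epimerase for this, though the evidence comes from one system. Add fresh GDP-mannose to some filtrate and watch for epimerisation for four hours. If it occurs, remove the enzyme another way and retest. Assign specificity from that verified reaction and its products, expecting only the L-galactoside.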